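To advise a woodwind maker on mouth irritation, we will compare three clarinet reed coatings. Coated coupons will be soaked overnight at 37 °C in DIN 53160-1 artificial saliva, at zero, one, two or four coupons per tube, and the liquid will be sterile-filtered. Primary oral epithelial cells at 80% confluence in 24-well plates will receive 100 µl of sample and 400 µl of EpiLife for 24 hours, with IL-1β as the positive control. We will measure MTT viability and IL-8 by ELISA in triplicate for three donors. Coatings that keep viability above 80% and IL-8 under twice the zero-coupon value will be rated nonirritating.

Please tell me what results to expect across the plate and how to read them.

You would hope to see high MTT and low IL-8 in the zero-coupon wells, a severalfold IL-8 rise with IL-1β, and rising IL-8 followed by falling MTT as an irritating coating's dose increases. IL-8 may drop at four coupons because cells are dying, which your viability cutoff should catch. Donors will probably differ considerably, so comparisons belong within each donor.

My concern is what a flat, passing result would mean. DIN saliva contains about 1 mM calcium, whereas standard EpiLife has 0.06 mM. Your mixture would reach roughly 0.25 mM, enough to start differentiation in nearly confluent keratinocytes, and it would also be somewhat hypotonic. Every saliva well, including the zero-coupon wells, may therefore form tighter sheets with altered MTT and IL-8 baselines. If the cells become less sensitive, or baseline IL-8 rises enough to make doubling difficult, a mild irritant would look just like a harmless coating. I am fairly sure of the calcium shift, but much less sure of its effect within 24 hours.

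Normalizing to zero coupons cannot reveal this, since those wells share the change, and a strong IL-1β response would not prove that weak irritation remains detectable. Microbial growth during the soak is a smaller worry in a plain salt solution. Filtering removes flakes, but that only limits the claim to soluble material.

I would make the saliva without its calcium chloride, which is unlikely to alter leaching much, and add medium-only wells for each donor. If the zero-coupon wells resemble those and IL-1β responds, apply your thresholds at every dose and describe passing coatings to the maker as showing no irritation from their extracts in this assay. If saliva alone pushes viability below 80% or doubles IL-8, treat a pass as inconclusive.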